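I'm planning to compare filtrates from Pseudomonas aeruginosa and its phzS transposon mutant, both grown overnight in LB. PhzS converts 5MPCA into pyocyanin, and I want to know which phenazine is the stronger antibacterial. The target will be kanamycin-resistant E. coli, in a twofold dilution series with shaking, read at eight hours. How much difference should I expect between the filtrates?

Your comparison treats a genotype as a statement of what is in the tube. Losing an enzyme tells you which product disappears, but much less about what replaces it. The substrate might build up, take another route, or stop being made.

You are counting on the mutant to swap pyocyanin for 5MPCA, yet its supernatant can have essentially neither. Perhaps production needs part of PhzS, or perhaps Pseudomonas converts the intermediate to something else. Findings are mixed across laboratories, so I can't promise either outcome or give you a size. Weak inhibition could wrongly make 5MPCA look feeble, while strong inhibition could come from other secretions.

Mix each filtrate 1:1 with methanol and run positive-mode LC-MS, looking within 10 ppm of m/z 239.0815. For a richer source, use E. coli K-12 expressing phzA-G, phzM and phzS with a frameshift at nucleotide 998, and verify it likewise. Grow it overnight at 30 °C under kanamycin selection, beside intact-pathway and empty-vector strains. Attribute its effects to 5MPCA together with the red derivatives that form spontaneously. To increase activity, add dithiothreitol to 5 mM just before use, controls included, and begin your series with undiluted filtrate.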